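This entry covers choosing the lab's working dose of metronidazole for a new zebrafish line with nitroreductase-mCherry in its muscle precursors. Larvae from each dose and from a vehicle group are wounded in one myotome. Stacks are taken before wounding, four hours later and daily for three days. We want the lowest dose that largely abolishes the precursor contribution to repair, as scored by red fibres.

1. Track each fibre across the stacks, because red label alone does not prove fusion.
2. Set aside fibres that were red before wounding, since their label predates repair.
3. Exclude and record fibres that redden within hours, only at treated wounds, and then fade. They probably absorbed mCherry from killed precursors, so counting them could make an effective dose look inadequate.
4. Count fibres gaining lasting label from about one to two days, as timed in vehicle larvae, because these are the candidates for repair.
5. Choose the lowest dose that greatly reduces this count, so that uptake cannot push the dose upwards.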